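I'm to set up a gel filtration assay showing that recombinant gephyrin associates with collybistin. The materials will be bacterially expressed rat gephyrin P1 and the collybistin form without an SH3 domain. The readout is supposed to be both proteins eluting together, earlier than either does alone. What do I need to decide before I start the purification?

My instinct is to keep just the trimers, but without lipid they won't give a complex I can see on the column. The higher oligomers that I'd normally call aggregate will, so I must collect those separately, around an apparent 1.2 MDa.

Equimolar Folch brain lipids in dodecyl maltoside micelles would let trimers assemble too, whereas detergent alone wouldn't. I'll try both pools with and without Folch, beside matching single proteins, and check the void by gel. If those controls are clean, I'll make oligomers plus lipid my standard, since that yields most.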